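Counting responding T cells in a mouse's lymph node is meant to tell you whether regulatory cells have restrained their division. Yet on some days the suppressed animal has the fuller node, probably because its responders are held there while those in controls move out.

Or take a drug that stops immune cells shedding the receptor CD16a. It preserves the receptor on natural killer cells in blood, but cells inside a tumour can show less, probably because manufacture and internalisation change there too. Both measurements ask what is present to reveal what is happening.

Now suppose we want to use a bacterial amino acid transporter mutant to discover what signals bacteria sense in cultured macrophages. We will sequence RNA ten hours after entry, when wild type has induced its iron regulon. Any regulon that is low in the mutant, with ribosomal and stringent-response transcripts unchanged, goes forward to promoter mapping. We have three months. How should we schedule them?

Notice that we are letting transcript levels vouch for ongoing activity. A stock can look ordinary while the flow through it changes enormously. Our ribosomal transcripts are the node count, or the receptor stain. The match is only in the logic, though. Sequencing reports shares of a total, so there is no second tissue to sample. We must provoke new synthesis.

A starved mutant may stop inducing genes altogether while those shares look normal. It then misses whatever wild type switches on, and we spend three months mapping a link to iron that doesn't exist.

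So give the first weeks to testing responsiveness. Put an anhydrotetracycline-inducible fluorescent reporter in both strains and confirm it in culture. In macrophages, pulse separate wells with 300 ng/mL for two hours, at one hour and at ten, alongside vehicle controls and viable counts. If living mutants respond early but not late, while wild type still responds, they are quiescent. Book the promoter mapping only if the late response survives.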